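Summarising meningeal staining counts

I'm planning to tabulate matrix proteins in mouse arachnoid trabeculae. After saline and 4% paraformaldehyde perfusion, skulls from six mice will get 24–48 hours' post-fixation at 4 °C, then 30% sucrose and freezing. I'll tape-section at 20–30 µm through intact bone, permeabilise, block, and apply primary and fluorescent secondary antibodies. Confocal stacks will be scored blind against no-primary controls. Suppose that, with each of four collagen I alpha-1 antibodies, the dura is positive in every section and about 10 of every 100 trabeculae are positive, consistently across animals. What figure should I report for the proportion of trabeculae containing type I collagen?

Report that about 10% of trabeculae were positive for type I collagen by immunofluorescence. Calculate the percentage for each mouse, then give the mean and spread across the six animals, with each antibody shown separately and the number of trabeculae scored.

The natural question is whether the staining could be missing collagen in the other 90%. That would require poor antibody access, masked epitopes or background that swamps the signal. Trabeculae are fine strands in an open space, so in permeabilised 20–30 µm sections they should be at least as accessible as the dense dura. The dura went through the same fixation and stains in every section, even though it lies against autofluorescent bone, and the positive trabeculae show that structures this thin can be detected. An antibody-specific failure is also unlikely to give the same fraction with four reagents, while patchy processing should vary between animals.

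Together with blind scoring against no-primary controls, that agreement supports roughly one trabecula in ten containing detectable type I collagen.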